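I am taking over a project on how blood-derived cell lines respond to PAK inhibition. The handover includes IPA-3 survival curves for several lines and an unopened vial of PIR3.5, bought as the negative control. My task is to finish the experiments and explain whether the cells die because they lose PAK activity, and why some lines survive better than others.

I must first test PIR3.5 in every line, alongside vehicle and IPA-3, at 5, 10 and 20 μM with density and timing fixed. Although inactive against PAK, it can be much the deadlier compound. If it kills, subtraction is meaningless and IPA-3's mechanism stays unresolved, so I will need genetic depletion and an unrelated inhibitor.

The survivors might just hold less drug. I will compare IPA-3's own fluorescence in unstained cells by cytometry at one hour (405 nm excitation, 450 nm emission), dividing the treated-minus-untreated mean by the cube of cell diameter.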